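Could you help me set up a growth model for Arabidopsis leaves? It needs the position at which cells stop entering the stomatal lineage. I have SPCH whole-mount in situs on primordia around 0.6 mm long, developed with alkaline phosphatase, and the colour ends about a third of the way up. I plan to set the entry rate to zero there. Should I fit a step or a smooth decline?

Remeasure that cutoff before fitting either. Colour development can overlook scattered SPCH cells nearer the tip, so your model could end lineage entry too early. Hybridize fresh primordia with a DIG probe, quench native peroxidase, block, and detect with anti-DIG, a peroxidase-linked secondary and fluorescent tyramide. Clear for two days in ClearSee containing 1% Calcofluor White, then take confocal stacks along the entire leaf. Provided the sense controls are blank, record each positive epidermal cell's position as a fraction of leaf length. Your cutoff may hold, but let that distribution choose the curve.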